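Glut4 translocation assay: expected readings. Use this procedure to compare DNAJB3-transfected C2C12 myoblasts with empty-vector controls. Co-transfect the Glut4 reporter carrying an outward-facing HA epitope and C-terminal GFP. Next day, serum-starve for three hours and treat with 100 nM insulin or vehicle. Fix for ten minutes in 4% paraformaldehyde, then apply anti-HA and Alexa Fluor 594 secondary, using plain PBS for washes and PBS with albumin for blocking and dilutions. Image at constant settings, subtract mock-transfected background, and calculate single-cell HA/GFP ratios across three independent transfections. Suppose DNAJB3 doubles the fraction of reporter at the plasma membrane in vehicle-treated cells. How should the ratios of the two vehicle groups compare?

Each reporter molecule carries one HA epitope and one GFP. After synthesis, it passes through the secretory pathway and distributes between internal compartments and the plasma membrane. GFP faces the cytosol throughout, so it reports the total pool and is sheltered from acidic vesicle interiors. HA faces the lumen inside the cell and becomes accessible only at the surface. Any change in synthesis or degradation caused by DNAJB3 is therefore largely divided out in the single-cell ratio.

Fixation stops trafficking, and the next question is which epitopes the antibody can reach. Paraformaldehyde can make some membranes leaky, which matters because most basal Glut4 is internal. As a rough illustration, if the surface fraction rose from 10% to 20% and a tenth of the internal pool were also stained, the readings would be 19 and 28, only a 1.5-fold difference. However, the antibody must cross both the plasma membrane and a vesicle membrane to reach internal HA. A ten-minute fixation followed by PBS and albumin, with no detergent, should leave that access minor. Damaged cells would be recognisable by perinuclear HA staining that mirrors GFP.

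At imaging, surface reporter contributes to both channels, while internal reporter contributes only to GFP. Mock subtraction removes autofluorescence and nonspecific antibody signal. Some GFP brightness is lost on fixation, and some reporter will not yet have a mature fluorophore, but these losses should be similar in groups fixed at the same time after transfection. They change the scale of the ratio and cancel between groups.

The background-corrected HA/GFP ratio should therefore be about twice as high in vehicle-treated DNAJB3 cells as in vehicle-treated empty-vector cells. With the vector group normalised to 1, the DNAJB3 group should read about 2.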